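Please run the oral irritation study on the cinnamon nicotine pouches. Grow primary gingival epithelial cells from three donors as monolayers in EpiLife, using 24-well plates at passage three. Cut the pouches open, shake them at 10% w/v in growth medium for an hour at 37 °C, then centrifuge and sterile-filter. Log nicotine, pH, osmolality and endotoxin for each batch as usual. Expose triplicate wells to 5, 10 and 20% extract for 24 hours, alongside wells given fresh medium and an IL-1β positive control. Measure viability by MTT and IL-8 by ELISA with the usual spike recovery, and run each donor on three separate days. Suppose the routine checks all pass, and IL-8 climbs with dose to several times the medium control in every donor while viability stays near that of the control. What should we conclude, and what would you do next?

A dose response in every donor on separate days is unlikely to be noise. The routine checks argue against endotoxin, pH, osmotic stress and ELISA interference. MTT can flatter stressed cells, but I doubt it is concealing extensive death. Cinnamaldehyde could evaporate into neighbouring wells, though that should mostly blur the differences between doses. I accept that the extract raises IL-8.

Did the treated wells receive anything besides pouch material that the controls did not? The pouches were extracted directly into growth medium, so there is no separate solvent, and the medium wells already match the vehicle. Warming or contact with filler might deplete some supplements, but even the top dose is 80% fresh medium, making that a poor explanation for a severalfold rise. Whatever dissolved from the pouches belongs to the product I was asked to test.

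I would conclude that pouch constituents induce IL-8 in gingival epithelial monolayers at doses causing no detectable loss of viability, consistent with irritant potential in this model. That does not identify cinnamon or nicotine as the cause, or predict severity in a mouth with a tissue barrier and salivary clearance.

I would write up the study as run, treating the three donors as the biological replicates and giving the measured nicotine at each dose. The natural follow-up is to test the main ingredients separately at their concentrations in the extract.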